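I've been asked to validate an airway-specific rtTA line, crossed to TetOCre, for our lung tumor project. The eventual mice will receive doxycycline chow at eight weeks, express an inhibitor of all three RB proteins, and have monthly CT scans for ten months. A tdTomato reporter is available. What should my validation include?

We'll be counting on Cre staying quiet in every tissue for most of a year. But inactivity shown in one context needn't hold in another, especially where a small effect gets magnified. The TN6 mutant of the chaperone TAPBPR cannot bind its mature partner, yet still gets that partner to the cell surface when overexpressed, probably by helping immature molecules.

For us, any stray recombination is permanent, and RB inhibition could expand it into a mass. In Pax8rtTA;TetOCre mice, thymic epithelium recombines without doxycycline despite a clean oviduct, and RB family inactivation causes lethal thymic overgrowth. For our driver that's only a suspicion, but I could easily blame the resulting labored breathing on lung tumors.

I'll therefore sample wherever RB loss could cause disease, as well as the airway, and make untreated thymus a priority. I'll use six induced and six never-induced reporters, matched for age, and score tdTomato among EpCAM-positive thymic cells. If they're labeled, I'll pilot the real genotype on and off doxycycline, comparing thymus weight and histology with Cre-negative littermates.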